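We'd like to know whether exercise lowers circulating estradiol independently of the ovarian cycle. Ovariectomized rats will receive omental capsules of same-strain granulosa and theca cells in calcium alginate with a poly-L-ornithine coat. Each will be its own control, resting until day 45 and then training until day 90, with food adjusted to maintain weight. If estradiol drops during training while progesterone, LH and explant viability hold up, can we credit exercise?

Weight loss is the confounder most people would raise, and your feeding plan deals with it.

My concern is that treatment always comes when the implant is older. In any before-and-after design, slow change in the material housing a hormone source gets counted as a treatment effect. Showing that the source still performs other functions doesn't rescue the comparison, because they needn't fail together.

Your training starts within the day 40-60 window when estradiol from these capsules can begin declining with no intervention. Progesterone can remain stable and gonadotropins suppressed, and the explants can be unbroken, largely viable and nearly free of fibrosis. The very result you describe could thus arise in rats that never ran, leading you to invent or exaggerate an exercise effect.

Calcium gels don't behave this way in everyone's hands, for reasons still unknown, so you need to measure the drift in yours. Randomize rats carrying the same capsule batch to training or continued rest, include empty-capsule controls, and assay estradiol weekly through day 90. Compare within-animal slopes over the training period between groups, and attribute only the extra decline to exercise.

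If resting rats lose estradiol with flat progesterone, the gel is a better first suspect than luteinization. Calcification may be involved, so stain early and late explants with von Kossa. Strontium crosslinking may give you a steadier baseline, but it has had little testing, so verify it against calcium in resting animals first.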